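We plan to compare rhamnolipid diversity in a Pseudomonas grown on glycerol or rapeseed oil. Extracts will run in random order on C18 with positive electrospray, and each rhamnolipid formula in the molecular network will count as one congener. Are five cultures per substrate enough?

Instrument drift is the obvious concern, but your random order covers it.

What matters more is that you count forms after an energetic treatment, which can manufacture extra ones in every replicate. Maleimide dye, left too long with a protein whose intended cysteine is blocked, similarly labels amines instead, and the wrong product can still respond in binding assays. Your ion source could as much as double the congener list, and more cultures would only make that error more precise.

Electrospray can apparently add rhamnose as well as remove it, so mono-rhamnolipids can generate di-rhamnolipid nodes. Before fixing your replication, overlay pilot chromatograms for each same-chain pair differing by 146.0579 Da. Count both only if each has its own peak. Treat a weak, exactly coeluting heavier ion as a suspected artifact rather than the parent, and check whether pure mono-rhamnolipid produces it at a similar concentration. Then choose the number of cultures from the variation in the corrected counts.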